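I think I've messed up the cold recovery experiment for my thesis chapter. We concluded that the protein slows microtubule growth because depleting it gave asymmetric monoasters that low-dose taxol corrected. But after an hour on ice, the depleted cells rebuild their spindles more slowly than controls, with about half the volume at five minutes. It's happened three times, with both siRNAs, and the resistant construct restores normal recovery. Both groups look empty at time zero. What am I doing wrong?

Probably nothing. Three repeats, two siRNAs and a rescue make this a solid result, and the empty starting point argues against unequal depolymerisation. The part to revisit is the conclusion that the protein slows growth. Asymmetric monoasters that taxol corrects can also follow the loss of a protein that promotes assembly, so your two results can both be right. That may not hold in every system, so check the direction independently.

My best bet is that your protein stabilises microtubules, so fewer young ones survive without it. Next is a role in nucleation, and then in promoting elongation. It could still slow individual plus ends, since recovered volume depends on microtubule number and lifetime as well as speed.

To separate these, image EB3 comets every one to two seconds at 37 °C in control, depleted and rescued cells, about 20 each over three experiments. Shorter-lived tracks suggest more catastrophes, fewer new comets suggest poor nucleation, and comet speed tests your original claim directly. If live imaging isn't available, fix at 0.5, 1, 2, 5 and 15 minutes of recovery and stain for EB1 and tubulin, rewarming with 37 °C medium to keep the timing tight. Ten minutes on ice, without recovery, will also show whether kinetochore fibres are less stable. If you can get purified protein, test whether it promotes tubulin assembly and protects the polymer from cold, which would support a direct role.

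Keep the experiment in the chapter. You can already say that the protein supports spindle reassembly and monoaster symmetry, and I'd take that revised framing to your supervisor now.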